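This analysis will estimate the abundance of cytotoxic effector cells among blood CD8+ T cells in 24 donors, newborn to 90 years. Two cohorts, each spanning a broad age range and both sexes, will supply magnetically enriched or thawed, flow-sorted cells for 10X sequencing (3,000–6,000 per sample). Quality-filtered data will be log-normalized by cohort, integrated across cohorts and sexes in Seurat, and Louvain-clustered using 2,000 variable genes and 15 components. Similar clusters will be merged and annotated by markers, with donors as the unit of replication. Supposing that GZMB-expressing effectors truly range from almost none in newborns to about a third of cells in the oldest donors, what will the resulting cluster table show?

Let's follow the cells through the tubes first. Magnetic enrichment can carry along NK cells, some of which express CD8 and most of which express GZMB. Thawing and sorting can lose fragile cells and induce stress transcripts. Could either create or erase our trend? We would need contamination or selective loss on the scale of tens of percentage points, tracking donor age. A few points is more plausible, and both preparations span a broad age range. Brief antibody or bead contact is also unlikely to turn naive cells into effectors. We can check CD3 and TCR transcripts in the cluster, especially in newborns, where a little contamination would be most visible.

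Next, could we be clustering donors or batches? Individual expanded clones may form their own islands, but effectors share a strong programme, including GZMB, PRF1, NKG7 and GNLY with low CCR7, that should feature prominently in 15 components. Merging similar clusters reunites those islands. Because both cohorts and both sexes supply effectors, integration has real counterparts to align and little reason to force them into naive clusters.

So we should see a shared GZMB-positive effector cluster, rising from nearly zero in newborns to roughly a third of cells in the oldest donors. That means about 1,000 to 2,000 cells in each of the oldest samples, with a correspondingly smaller naive share. The boundary with effector memory cells may move the percentages somewhat, but the table should recover the true trend in both cohorts.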